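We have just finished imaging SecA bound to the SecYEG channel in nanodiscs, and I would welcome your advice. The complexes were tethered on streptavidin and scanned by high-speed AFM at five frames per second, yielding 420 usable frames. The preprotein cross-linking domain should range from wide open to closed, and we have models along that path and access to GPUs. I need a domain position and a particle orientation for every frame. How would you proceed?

Determine the state first and the orientation second. Searching both with static templates lets outline distortions, caused by nanodisc movement between lines, masquerade as domain movement. That happens even with the correct tip and a narrow tilt range.

1. Run dynamics from your models, cluster into states and retain thousands of snapshots.
2. Generate clean images with assorted poses and tips, plus partners scanned line by line. Redraw each line's Gaussian offset from the initial pose: lateral σ = 0.9 nm (maximum 1.2), tilt σ = 2.5° (maximum 5) and in-plane σ = 5° (maximum 10). Include 0–0.3 nm white noise. Above all, make the jitter cover your worst frames.
3. Teach a vision transformer to classify and denoise at least a million min–max-scaled examples, minimizing 100 × reconstruction mean squared error plus cross-entropy.
4. Classify your centered, cropped, zero-background frames. Fit only the winning state's central structure to each denoised result.

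Real-data evidence remains sparse, so test on distorted images from reserved trajectories, merge confusable states and verify that attention rests on the cross-linking domain.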